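If TPEN stops a process, a zinc biologist will tend to assume that the process needs zinc. After all, TPEN is sold to trap that metal. But with oxygen present, it also pulls copper away from tight binding partners, and copper's effects end up on zinc's account.

Now think of sea urchin embryos, where two signals, BMP and Nodal, confine a band of ciliated cells. A little Smad6 inhibits BMP, and the band spreads on one side. More suppresses Nodal's targets too, probably through related machinery, and it spreads all round. Both tools do more than their labels say.

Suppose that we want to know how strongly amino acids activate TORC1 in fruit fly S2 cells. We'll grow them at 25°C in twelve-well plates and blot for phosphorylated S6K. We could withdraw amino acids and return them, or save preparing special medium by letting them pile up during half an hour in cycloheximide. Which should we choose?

The second option relies on a blocker with several consequences, and any that push the readout the same way will swell the apparent effect. Amino acids are our zinc, or our BMP. Our copper, or Nodal, would be an inhibitor that vanishes once synthesis stops, making the cells look too responsive. The embryologist can titrate the problem away, but our two effects spring from one action.

In human cells, cycloheximide depletes just such an inhibitor, the GATOR1 subunit NPRL2, halving its tagged, overexpressed form in about 15 minutes. Flies have GATOR1 too. A bias there is only a suspicion, but using the drug would mean tracking NPRL2, amino acids and phosphorylation together. So choose add-back. Pilot the mammalian timings, 50 minutes without amino acids and 10 with them, against mock-treated starved cells.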